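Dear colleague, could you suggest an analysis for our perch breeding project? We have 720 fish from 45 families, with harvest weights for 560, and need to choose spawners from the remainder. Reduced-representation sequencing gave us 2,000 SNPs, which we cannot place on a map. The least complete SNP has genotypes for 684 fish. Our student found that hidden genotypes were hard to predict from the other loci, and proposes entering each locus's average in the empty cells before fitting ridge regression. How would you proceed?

I would follow your student's proposal. The thing I check with unmapped sequence markers is how much of the table has to be filled. When half or more is empty, averages weaken the resemblance between relatives, and a random forest may predict traits better even though it scores near zero on hidden genotypes. That calls for comparing imputers on held-out phenotypes. Your worst locus, however, lacks just 36 of 720 fish, or 5%. Averages normally serve well to around 20%, so elaborate imputation has little to offer here.

1. Code genotypes as 0, 1 or 2 for all fish together, and put each locus's observed average into its empty cells, keeping the decimals.
2. Center the markers and fit ridge regression to the 560 weights, allowing for tank, sex and age where relevant.
3. Assess the model by repeated cross-validation. Report accuracy within families alongside the overall figure, since you will be choosing among siblings.
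4. Refit with all the weights, predict the 160 candidates, and select high-ranking spawners from enough families to limit inbreeding.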